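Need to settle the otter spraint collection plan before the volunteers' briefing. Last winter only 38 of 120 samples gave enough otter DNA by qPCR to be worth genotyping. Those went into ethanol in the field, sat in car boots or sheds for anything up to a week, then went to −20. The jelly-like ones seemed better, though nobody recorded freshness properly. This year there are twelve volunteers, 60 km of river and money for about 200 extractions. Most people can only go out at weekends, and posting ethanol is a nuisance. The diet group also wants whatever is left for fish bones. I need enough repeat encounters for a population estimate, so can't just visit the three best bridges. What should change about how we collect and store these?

I'd put most of the effort into getting spraints less than a day old, then swab them into lysis buffer. Your 32% is fairly ordinary for otter, and freshness probably mattered more than the week in ethanol.

Have volunteers mark or photograph existing spraints on Saturday, then collect new ones early on Sunday. Six pairs can cover about 10 km each, checking fixed sites roughly every kilometre, including confluences and ledges. Aim for five or six rounds within eight to ten weeks to limit population turnover, postponing after heavy rain or spates. Record GPS position, date, sample type and whether it appeared overnight. Log empty visits too, since spatial capture-recapture needs search effort.

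Using fresh gloves, roll a swab over the surface, where the otter cells are, and snap it into a screw-cap tube containing about 1 ml of Longmire's buffer. This is nonflammable and keeps DNA for weeks at room temperature, so posting is easier. It can precipitate in the cold, so carry tubes in an inside pocket. Take duplicate swabs, and always collect anal jelly, which usually genotypes best. Bag the remaining spraint under the same number for the diet group to freeze, leaving a little in place because removal may alter marking.

Before the main survey, compare swabs with ethanol-preserved scrapes from 15 fresh spraints using your qPCR. If ethanol clearly wins, use at least five volumes of 95% or stronger, and have one person gather and freeze the tubes on Sunday evening.

That leaves 170 extractions, or about 30 per round. Collect more than that, then choose jelly and overnight samples spread across all stretches. Keep the qPCR screen, and confirm heterozygotes twice and homozygotes three times, because false individuals inflate the estimate. At 50% success you'd have about 85 genotypes, or four per animal if there are twenty otters. Check recaptures after two rounds, and add sites in poorly sampled stretches if needed.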